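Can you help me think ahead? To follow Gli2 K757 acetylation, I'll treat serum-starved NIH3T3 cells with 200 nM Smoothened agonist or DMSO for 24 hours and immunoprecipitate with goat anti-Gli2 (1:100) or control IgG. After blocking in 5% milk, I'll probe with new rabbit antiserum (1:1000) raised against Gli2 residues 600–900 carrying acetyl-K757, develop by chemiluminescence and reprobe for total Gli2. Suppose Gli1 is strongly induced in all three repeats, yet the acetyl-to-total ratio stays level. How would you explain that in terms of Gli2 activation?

Strong Gli1 induction shows that the agonist activated the pathway, so the question is what the ratio measures. Dividing by total Gli2 corrects for abundance and recovery, but yields an acetylation measure only if the numerator depends on acetyl-K757.

The immunogen spans about 300 residues, with just one carrying the intended modification. Unless depleted against unmodified protein, the antiserum will probably recognize mostly ordinary Gli2 epitopes. These occur on every molecule, whereas acetyl-K757 may occur on only a minority. Their signal adds to the numerator and does not cancel. If, for illustration, 5% of the signal were acetyl-specific, halving acetylation would lower the ratio by only 2.5%. Control IgG cannot expose this problem, because the unwanted binding is to Gli2 itself.

The likeliest explanation is therefore that both blots measure total Gli2, giving a level ratio whatever happens to K757. The result does not show that Gli2 activation is independent of acetylation. The serum should be depleted against the unmodified fragment and affinity-purified on a short acetyl-K757 peptide, or replaced with an antibody raised against that peptide. Before the agonist comparison is repeated, the signal should be shown to disappear with K757R Gli2 and to be competed by acetylated, but not unmodified, peptide. Targeted mass spectrometry offers an independent route.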